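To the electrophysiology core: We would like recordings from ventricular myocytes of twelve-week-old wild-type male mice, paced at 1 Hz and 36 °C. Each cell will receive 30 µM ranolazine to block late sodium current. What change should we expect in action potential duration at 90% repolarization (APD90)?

Reply: You are forecasting a response built from many processes using one drug's advertised action. Any second action enters the result too, and can overturn it. In certain leukemia cells, the antioxidant N-acetylcysteine becomes lethal alongside an otherwise protective signalling compound, apparently for reasons unrelated to removing oxidants.

Here, removing inward sodium current should shorten APD90, but any loss of outward current would oppose that, making late current look irrelevant.

Which effect wins has to be learned by recording, and under your conditions you should expect prolongation. Ranolazine does inhibit late current, and its familiar off-target, the potassium current IKr, is negligible in mice, so other currents are presumably responsible. For shortening, book 10 µM eleclazine, which is more selective and works even in wild-type cells. We would add time-matched vehicle recordings and a pilot to size each effect.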